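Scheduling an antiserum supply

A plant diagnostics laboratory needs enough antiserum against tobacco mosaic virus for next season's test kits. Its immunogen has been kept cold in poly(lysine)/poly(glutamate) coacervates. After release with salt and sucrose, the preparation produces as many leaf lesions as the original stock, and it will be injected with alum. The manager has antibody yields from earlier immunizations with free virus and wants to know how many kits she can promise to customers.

The old yields will probably overestimate supply. Expect less IgG from coacervate-derived virus, even when it is unheated and fully infectious. Carried-over polypeptides are likely to interfere, possibly by hiding epitopes or occupying alum, so budget no adjuvant bonus for poly(lysine). Evidence is narrow and provides no standard discount. Before promising kits, immunize pilot groups with released and free virus at matched antigen and alum doses. Multiply the historical kit yield by the ratio of geometric mean titers, released over free, using its lower confidence bound for a cautious provisional commitment.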